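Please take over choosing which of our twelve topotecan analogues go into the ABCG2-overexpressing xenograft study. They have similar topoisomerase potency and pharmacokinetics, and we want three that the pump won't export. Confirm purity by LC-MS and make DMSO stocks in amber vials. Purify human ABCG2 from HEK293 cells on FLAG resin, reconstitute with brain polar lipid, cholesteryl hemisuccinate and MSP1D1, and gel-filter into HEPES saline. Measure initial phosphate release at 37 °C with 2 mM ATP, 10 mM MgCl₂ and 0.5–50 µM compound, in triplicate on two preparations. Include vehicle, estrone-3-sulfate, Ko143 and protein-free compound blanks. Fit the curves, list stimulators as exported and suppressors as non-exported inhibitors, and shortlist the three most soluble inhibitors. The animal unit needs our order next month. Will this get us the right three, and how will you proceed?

The shortlist depends on whether ATP turnover reveals which compounds cross the membrane. The phosphate measurement itself is well protected. Protein-free blanks address interference from coloured analogues, Ko143 identifies activity belonging to ABCG2, and amber vials limit light damage. Opening of the camptothecin lactone in neutral buffer could shift apparent potency, but short incubations from DMSO stocks make that a secondary concern.

The serious weakness is treating suppression as proof that a compound is not exported. ABCG2 hydrolyses ATP without added drug, and this basal activity can be high in nanodiscs containing sterol. A substrate that is transported more slowly than the empty pump cycles will reduce phosphate release while still being exported. Another may leave the rate unchanged. Because topotecan is itself a substrate, tighter-binding, slowly transported analogues are quite plausible in this series. Estrone-3-sulfate could stimulate, Ko143 could inhibit, and both preparations could agree perfectly without exposing the mistake. Nanodiscs have no enclosed compartment, so they cannot show net transport.

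Even slow export could matter in a tumour overexpressing the pump. Choosing the most soluble suppressors might worsen the error, since more polar compounds often re-enter cells slowly. Meanwhile, an analogue that ABCG2 does not recognise, arguably the ideal candidate, would give a flat curve and never reach the shortlist. Similar potency and pharmacokinetics do nothing to correct either misclassification.

There is therefore a substantial risk that the current rule selects the wrong three, and confidence in that judgement is high. The work should proceed with one change, which is to base selection on a direct cellular efflux test of all twelve analogues. Accumulation should be measured by LC-MS in ABCG2-overexpressing and matched parental cells, with and without Ko143, at concentrations near expected unbound tumour exposure so that saturation does not conceal export. The three adequately soluble compounds whose accumulation depends least on ABCG2 should go forward. Roughly two weeks should suffice, leaving time for the animal order.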